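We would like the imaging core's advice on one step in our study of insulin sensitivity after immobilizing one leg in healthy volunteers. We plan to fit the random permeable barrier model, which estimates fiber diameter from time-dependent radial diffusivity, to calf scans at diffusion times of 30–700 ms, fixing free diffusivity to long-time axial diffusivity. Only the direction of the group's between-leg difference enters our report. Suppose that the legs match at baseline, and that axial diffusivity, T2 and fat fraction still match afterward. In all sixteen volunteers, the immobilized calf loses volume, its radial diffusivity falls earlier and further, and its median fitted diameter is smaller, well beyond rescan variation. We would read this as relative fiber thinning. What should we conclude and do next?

The claim is only that fibers are thinner in the immobilized calf than in its partner, so an artifact matters only if it differs between legs and imitates that result.

Reaching 700 ms in muscle normally requires stimulated echoes, which also add T1 weighting and diffusion weighting from the imaging gradients. The gradient contribution is common to both legs. T1 weighting changes the share of signal from residual fat, which diffuses very slowly and could imitate restriction. However, fat fraction matches, and appreciable contamination should also lower axial diffusivity, which matches too.

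Immobilization also removes the muscle pump and shifts fluid, so volume loss alone could reflect water. A shift large enough to explain the diffusion curves would probably disturb T2 or axial diffusivity, and neither differs. Fixing free diffusivity to the axial value may bias absolute diameters, but matching inputs cannot by themselves create a difference between legs.

A cast or brace also sets joint position, and fibers narrow when stretched. Yet stretching conserves muscle volume, while any lingering plantar flexion would shorten and widen the fibers of the main calf muscles. Posture is therefore a poor explanation for the combined findings.

The remaining rival is membrane permeability, which can trade off against size in the fit. Tighter membranes would make radial diffusivity fall further, but would not readily bring the fall earlier. Its timing mainly reflects how long water takes to reach a barrier, roughly spacing squared divided by diffusivity. With diffusivity matched, an earlier fall points to closer barriers. That feature is present before fitting, agrees with the independent volume loss, and accompanies a diameter difference well beyond rescan variation in all sixteen volunteers.

Relative fiber thinning can be concluded with high confidence. The fit should proceed as planned, with the direction reported as a diffusion-based estimate, and the study can move on to the insulin sensitivity analysis without further measurements.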